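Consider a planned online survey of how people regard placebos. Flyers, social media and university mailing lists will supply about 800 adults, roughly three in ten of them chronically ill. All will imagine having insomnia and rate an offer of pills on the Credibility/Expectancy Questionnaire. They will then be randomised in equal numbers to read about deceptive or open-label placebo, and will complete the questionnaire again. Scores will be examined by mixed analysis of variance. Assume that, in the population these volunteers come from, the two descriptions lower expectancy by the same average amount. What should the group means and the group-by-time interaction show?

I'll start with what the design fixes. Everyone rates the same offer before allocation, so the two groups have the same expected baseline. If both descriptions lower expectancy by the same average amount in this population, the groups also have the same expected second score. The interaction in this two-by-two design simply tests whether their mean changes differ.

I do wonder about the chronically ill participants, whose experience of treatment could make them rate pills differently or react differently to learning about a placebo. To confound the comparison, though, they would have to be concentrated in one arm. Randomisation should put about 120 in each group of 400, with a chance difference in proportions of roughly three percentage points. Even if illness shifted the change score by half a standard deviation, that imbalance would contribute only about 0.015 standard deviations, against a standard error of roughly 0.07 for the comparison. Any stable difference in how they rate treatments cancels within each person. Their presence may add variance, but it won't bias the contrast.

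Could the recruitment routes matter? Volunteers from flyers, social media and university lists may differ from patients who really have insomnia. That limits generalisation, but the assumed equality concerns the very population these volunteers come from, so it doesn't alter my prediction.

I therefore expect the groups to start at about the same mean expectancy and fall by about the same amount, giving nearly overlapping, parallel lines. There should be a main effect of time, provided the shared drop isn't tiny, and no systematic effect of group. The group-by-time interaction should be close to zero and non-significant, apart from the usual 5% chance of a false positive at that threshold. The difference in mean change should have a 95% confidence interval extending roughly 0.14 standard deviations of the change score either side of its estimate.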